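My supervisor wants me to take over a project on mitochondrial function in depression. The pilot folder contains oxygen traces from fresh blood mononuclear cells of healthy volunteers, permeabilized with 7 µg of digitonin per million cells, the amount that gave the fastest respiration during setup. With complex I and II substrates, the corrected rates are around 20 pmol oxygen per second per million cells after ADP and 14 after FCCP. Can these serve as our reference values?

What stands out is that the FCCP rate (E) is only 0.7 of the ADP rate (P). The respiratory chain has just sustained 20, so its capacity cannot be 14. These cells should give roughly matching values.

First I'll check for FCCP overshoot and for oligomycin above 50 nM. Otherwise digitonin is my suspect, because the usual succinate and ADP titration is biphasic in these cells and its fastest rate comes at an excessive dose.

I need new complete runs on healthy cells, one chamber each at 2 through 6 µg per million. I'll allow digitonin 15 minutes with pyruvate and malate, read P after ADP, glutamate and succinate, and read E after stepwise FCCP. Both get corrected for the rate left after rotenone and antimycin A.

The winning dose brings E and P closest while preserving both. E above P suggests unopened cells, and a drop in both means excess whatever the ratio. I'll rebuild the reference values at that dose, flag later runs with E/P or P/E under 0.8, and report any exclusions.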